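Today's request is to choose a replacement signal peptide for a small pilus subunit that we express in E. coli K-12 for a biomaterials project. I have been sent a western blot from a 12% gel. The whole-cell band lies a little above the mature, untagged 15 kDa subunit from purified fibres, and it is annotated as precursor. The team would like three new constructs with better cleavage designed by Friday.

Before designing anything, I need to know that cleavage is failing. Mature protein could also sit higher, because lysate can retard a small subunit. That is known for CfaB in one gel system, so I must test ours. My first gel will carry pure subunit, subunit mixed into target-free parent lysate, our sample and parent alone, with equal cell equivalents in the lysate lanes. If our band matches the mixture and the parent is blank, the offset gives no reason to redesign. If it remains higher, I will investigate processing.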